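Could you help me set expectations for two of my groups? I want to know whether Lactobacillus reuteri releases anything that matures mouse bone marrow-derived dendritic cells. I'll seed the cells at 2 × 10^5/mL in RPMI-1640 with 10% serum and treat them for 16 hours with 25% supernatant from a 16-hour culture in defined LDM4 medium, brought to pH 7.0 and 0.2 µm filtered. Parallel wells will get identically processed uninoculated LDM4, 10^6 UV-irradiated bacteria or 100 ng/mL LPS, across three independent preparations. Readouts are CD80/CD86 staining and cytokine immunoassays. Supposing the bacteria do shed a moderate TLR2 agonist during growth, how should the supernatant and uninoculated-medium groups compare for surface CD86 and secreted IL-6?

TLR2 on dendritic cells signals through MyD88 and NF-κB, inducing IL-6 within hours and raising surface CD86 overnight. Shed agonists such as lipoproteins generally survive neutralisation and pass a 0.2 µm filter, while fresh defined medium should contain little that stimulates the receptor.

The supernatant also carries fermentation products, so could these harm the cells enough to hide the response? A culture containing roughly 40–100 mM lactate would give 10–25 mM in the well. At neutral pH, that may trim cytokine output, but it is unlikely to kill many cells or abolish TLR signalling in 16 hours. Substantial reuterin production needs glycerol, which is not a standard LDM4 ingredient, and both groups share the dilution of RPMI.

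Expect the supernatant group to be higher on both readouts across your three preparations. CD86 should show a moderate rise in fluorescence intensity and in the proportion of CD86-high cells, above the spontaneous maturation in the LDM4 wells. IL-6 should separate more clearly, probably rising severalfold or more from a low baseline. Both responses will probably fall short of those to LPS.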